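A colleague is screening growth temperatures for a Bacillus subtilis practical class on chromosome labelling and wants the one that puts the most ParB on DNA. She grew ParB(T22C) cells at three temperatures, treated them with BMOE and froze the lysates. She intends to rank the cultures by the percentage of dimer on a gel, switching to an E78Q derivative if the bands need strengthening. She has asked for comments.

Cross-linking records a protein's current conformation, and much of the ParB in partition complexes apparently has an open gate. Her bands will therefore probably lie near background even where loading is abundant. The fallback also fails, because E78Q closes largely without parS. She should regrow hydrolysis-proficient cells and perform anti-ParB ChIP-qPCR, measuring recovery relative to input at each parS site, its flanks and a distant locus. A strain lacking parS supplies the baseline at each temperature. She can then compare occupancy directly and check her ranking against the fraction of fluorescent ParB in foci.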